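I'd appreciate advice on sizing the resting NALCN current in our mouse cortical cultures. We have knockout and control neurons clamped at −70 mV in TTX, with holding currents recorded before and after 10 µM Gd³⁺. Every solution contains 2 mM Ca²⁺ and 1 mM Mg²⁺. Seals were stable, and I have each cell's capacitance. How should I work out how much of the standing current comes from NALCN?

Most people would start by subtracting the holding currents, and that is right here. Calculate I(before) − I(Gd) for each neuron, divide by capacitance, and subtract the knockout mean from the control mean. Report that difference with its confidence interval.

Readings at rest become misleading when lowering divalents recruits a Gd³⁺-sensitive outward current that conceals the inward leak. That situation calls for a rough extrapolation from −100 mV. Your calcium and magnesium stay at normal levels throughout, so the trigger is absent and you can use your −70 mV data directly.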